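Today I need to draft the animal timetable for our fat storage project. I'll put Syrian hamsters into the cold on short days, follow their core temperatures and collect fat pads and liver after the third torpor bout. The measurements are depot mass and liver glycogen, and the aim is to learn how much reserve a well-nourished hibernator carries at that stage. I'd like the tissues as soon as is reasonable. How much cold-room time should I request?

Numbers like these arise from the balance between what an animal has eaten and what it has burned before collection. My sampling date, meanwhile, depends on when it starts hibernating, and with cold and short days alone that takes about three months.

That delay matters when somebody needs torpid hamsters by a deadline and can tolerate underfeeding. In that position I would pilot three weeks at 5 °C with 8 hours of light, followed by rations of 10, 5 and then 3 g a day, which can bring onset to about a month after entering the cold.

But I'm measuring the reserves of well-nourished animals. Rationing would directly alter fat and glycogen, whatever the true reason for the earlier onset. A fed comparison group wouldn't rescue the shortcut, as those would be the only animals that answered my question, and I'd still have to wait for them.

I'll request five months to cover onset, stragglers and three bouts. Food stays freely available, and I'll schedule each collection from that animal's temperature trace.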